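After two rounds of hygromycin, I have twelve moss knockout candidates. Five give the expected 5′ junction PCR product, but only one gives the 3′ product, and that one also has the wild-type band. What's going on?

Most likely you have no clean knockout yet. Four candidates look like one-ended integrations, which are common in moss: the 5′ arm recombines, while the other end joins nonhomologously, often with concatemers, and can leave the gene intact. The seven lacking both junctions probably carry ectopic insertions or persistent episomal DNA.

The candidate with both junctions and a wild-type band could be a mixed colony, a diploid from protoplast fusion, or an insertion retaining a gene copy. I would proceed in this order:

1. Subclone that candidate from single protoplasts or tiny filament tips and retest. If it was mixed, some subclones will lose the wild-type band. If none do, check ploidy by flow cytometry and discard diploids.
2. Test all five with primers inside the deleted region, alongside wild-type and water controls. Make sure that they cannot amplify a paralogue.
3. For any lacking the gene, try new 3′ primers, one in the cassette and one beyond the homology arm, since a weak PCR or rearranged junction can hide a usable knockout.
4. Confirm promising lines by RT-PCR, and check cassette copy number by qPCR or Southern blot.

Start another transformation meanwhile, as twelve is a small screen. Use a purified linear fragment with roughly 1 kb arms and screen about 50 stable lines. If targeting stays poor, use Cas9 with two guides flanking the region.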